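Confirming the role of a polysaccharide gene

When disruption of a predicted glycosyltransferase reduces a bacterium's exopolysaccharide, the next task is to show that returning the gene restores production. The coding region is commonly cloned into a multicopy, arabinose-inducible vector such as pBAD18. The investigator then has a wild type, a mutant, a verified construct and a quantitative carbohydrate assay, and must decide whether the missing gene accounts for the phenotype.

Both too little and too much enzyme can give a low yield. Testing only at the customary 0.2% arabinose may therefore conceal a rescue that promoter leakage would have achieved unaided.

Introduce the construct and the empty vector separately into both backgrounds. From uninduced starters, grow each strain with and without 0.2% arabinose, ideally including intermediate concentrations. Exclude glucose, which represses basal expression. Use growth curves to match harvest phases, and correct yields for density. At every concentration, percent rescue equals 100 × (mutant with gene − mutant with vector)/(wild type with vector − wild type's mutant counterpart with vector).

Two comparisons matter most. First, consistent rescue without inducer demonstrates complementation, whatever happens after induction. Second, if the induced construct depresses production or growth in the wild type, a negative result at that concentration cannot exclude the gene.

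The evidence for this behavior is limited, and other genes may require inducer. Increase it when rescue is incomplete and the wild type remains healthy. If every concentration fails, try a single copy with its native promoter. Check any second phenotype at both settings, since its requirement may differ.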